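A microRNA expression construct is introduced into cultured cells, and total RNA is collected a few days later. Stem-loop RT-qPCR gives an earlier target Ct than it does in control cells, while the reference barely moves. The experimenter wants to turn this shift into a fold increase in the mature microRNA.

Digest the RNA with DNase before quantifying. Extraction retains construct DNA, which the assay can detect, so measured signal equals microRNA signal plus DNA signal. Both depend largely on reverse transcription, which means that a no-RT control can stay blank however the total divides. DNase removes only the second term. Dividing the signal of a mock-digested aliquot by that of a digested one therefore estimates the inflation: 2^(ΔCt digested − ΔCt mock), where ΔCt is target Ct minus reference Ct. If this is near one, DNA added little. Otherwise, only the digested values are usable.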